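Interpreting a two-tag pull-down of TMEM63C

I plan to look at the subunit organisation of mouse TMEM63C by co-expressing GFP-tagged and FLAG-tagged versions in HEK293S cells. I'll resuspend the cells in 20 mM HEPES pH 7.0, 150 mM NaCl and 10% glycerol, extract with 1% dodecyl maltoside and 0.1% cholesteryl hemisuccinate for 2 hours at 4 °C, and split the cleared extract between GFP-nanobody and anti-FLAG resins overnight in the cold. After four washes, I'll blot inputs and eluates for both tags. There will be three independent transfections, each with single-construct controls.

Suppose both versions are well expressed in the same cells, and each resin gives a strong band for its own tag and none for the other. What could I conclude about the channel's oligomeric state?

A two-tag pull-down detects subunits that stay together through extraction and washing. If TMEM63C formed a stable dimer, and the two versions were made in similar amounts and paired at random, about half of the dimers would carry both tags. Larger assemblies would be mixed even more often. Each resin would then recover plenty of the other tag, which would be hard to miss when both proteins blot well in the inputs.

Could the detergent have separated subunits that were together in the membrane? That would require an interface too weak to survive some of the gentlest conditions in common use. Dodecyl maltoside with cholesteryl hemisuccinate, in the cold, with glycerol and physiological salt, generally preserves the architecture of membrane channels. The related OSCA and TMEM16 proteins remain dimers in mild detergents, so a comparable TMEM63C dimer should survive too. Loose or fleeting contacts could be lost, as in any pull-down, but these are different from the stable subunit assembly you are asking about.

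The rest of the design makes the negative result informative. The strong own-tag bands show that both proteins were extracted and that both resins worked. The reciprocal pull-downs make a failure peculiar to one resin or antibody unlikely, and the single-construct controls establish that capture and detection are specific.

If the pattern holds across all three transfections, you can conclude that TMEM63C does not form stable homo-oligomers under these conditions and is most likely a monomer, unlike its dimeric OSCA relatives. That is structurally reasonable, because each subunit in this family contains its own pore. I would report that the differently tagged subunits did not co-purify in either direction, supporting a monomeric channel.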